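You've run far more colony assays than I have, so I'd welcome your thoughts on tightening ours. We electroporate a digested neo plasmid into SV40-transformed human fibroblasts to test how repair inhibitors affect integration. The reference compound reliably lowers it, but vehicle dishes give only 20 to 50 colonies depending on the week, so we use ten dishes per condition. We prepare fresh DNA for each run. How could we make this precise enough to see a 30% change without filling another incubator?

I'd make one large batch of DNA and split each electroporation across all treatments. Your ten dishes already give 200 to 500 vehicle colonies, and on counting noise alone, about 150 gives 80% power to detect a 30% drop. If you're missing that change now, variation between cuvettes or runs is the likely reason.

Digest enough plasmid for the whole series with one backbone cutter, confirm complete cutting, purify, quantify by fluorescence and freeze single-use aliquots. Fresh preparations can differ in recovery, salt and the state of the ends, all of which can affect yield. Keep passage range, confluence at harvest and G418 lot fixed too.

On the day, pool the cuvettes immediately after pulsing and distribute into vehicle, reference and test compounds. If you need pretreatment, use two or three cuvettes per condition and correct for delivery with a little GFP plasmid. Plate a few hundred cells per treatment without G418, so that toxicity doesn't pass for reduced integration.

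To use fewer dishes, raise the colonies per dish. In one pilot, compare your current DNA dose with twice as much, a couple of voltages, and two to three times the seeding density. Aim for 80 to 120 colonies per 10 cm dish, at which point three dishes replace ten. Check that counts scale with cells plated, because G418 kills crowded cells poorly, and that the reference compound still gives its usual effect. Keep the same enzyme, since different ends can change which repair pathway you measure.

If counts stay low, pre-cutting itself may be costing colonies, possibly because linear DNA is degraded. You could try circular plasmid with an I-SceI site, cut inside the cell by co-delivered I-SceI. A gain is uncertain in your line and the ends differ, so compare colonies per viable cell at equal total DNA and recheck the reference compound before switching.

Also check the map for an SV40 origin, which many neo plasmids carry in their promoter. T antigen can replicate circular or recircularized copies and add variability, so a PGK-neo plasmid without that origin is preferable.

Plan on four to six independent runs, counted blind. Calculate each run's treated to vehicle ratio, corrected for plating efficiency, and analyze the log ratios with run as your n. That cancels most of the weekly swing.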